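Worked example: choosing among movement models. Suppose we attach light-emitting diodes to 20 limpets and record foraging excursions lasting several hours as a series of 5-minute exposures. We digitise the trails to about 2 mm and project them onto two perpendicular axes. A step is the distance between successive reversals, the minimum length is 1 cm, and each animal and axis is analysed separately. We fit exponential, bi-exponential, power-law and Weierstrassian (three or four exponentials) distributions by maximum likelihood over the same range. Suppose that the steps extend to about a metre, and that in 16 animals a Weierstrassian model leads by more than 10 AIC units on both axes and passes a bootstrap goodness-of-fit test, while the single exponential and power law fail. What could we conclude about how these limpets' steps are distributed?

The first thing I would weigh is the 1 cm minimum, since a cutoff decides which short steps enter the fit. To pick the winner artificially, it would have to admit many spurious reversals or treat the models unequally. It is five times your digitising precision, so jitter should contribute little, and all the models are fitted over the same range. With each likelihood normalised to that range, truncating an exponential leaves an exponential and truncating a power law leaves a power law. The cutoff could hide a very short component, but it is unlikely to create extra ones across two decades of length.

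You might also wonder whether three or four exponentials win simply by being flexible. AIC charges for the extra parameters, and a lead above 10 is substantial, including over the bi-exponential. The bootstrap adds that the winner fits adequately while the single exponential and power law do not. Analysing animals separately also rules out a mixture created by pooling individuals.

You could therefore conclude that, in 16 of the 20 limpets, steps between about 1 cm and 1 m are well described by a Weierstrassian mixture with three or four characteristic lengths. Short steps are common and progressively longer ones rarer, giving a heavier tail than a single exponential. This can resemble a Lévy pattern over a limited range without being a true power law. The result describes the distribution, leaving open what generates it and how the other four animals should be classified.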